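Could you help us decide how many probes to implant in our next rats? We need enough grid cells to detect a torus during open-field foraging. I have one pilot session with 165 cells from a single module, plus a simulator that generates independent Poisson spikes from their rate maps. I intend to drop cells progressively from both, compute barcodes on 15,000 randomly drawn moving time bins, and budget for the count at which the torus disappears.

Change the sampling before you budget. Random bins flatter a Poisson torus and largely erase a recorded one, so your pilot could overstate the cells needed. Switching entirely to the most active bins would handicap the simulator instead. Those bins probably catch reliable oscillation peaks in rats, but collect spiking noise in your model.

1. At every cell count, take both 15,000 random moving bins and the 15,000 with the highest mean activity from each dataset.
2. Treat a second simulator the same way. Multiply all its rates by a common rectified sum of cosines, averaging one, at your pilot's spectral peaks, probably around 4 and 8 Hz.
3. Keep the downstream processing identical. Require two long H1 bars and one long H2 bar that coexist and exceed your shuffles.
4. Repeat about 20 times and plot all six detection curves, noting any reversed ranking.

Budget from the pilot curve for the rule you will use on future recordings, most likely high activity. Trust the oscillating simulator only if it follows the pilot under both rules. The effect's size is poorly established, so let your own curves set the margin.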